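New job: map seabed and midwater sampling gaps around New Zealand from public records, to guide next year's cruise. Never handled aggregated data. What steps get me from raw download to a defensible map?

I'd build it from OBIS records and bathymetry, mapping sampling events per grid cell separately for seabed and midwater. First agree the boundary, taxa and time window with the cruise leader, since these define a gap.

Download with the robis package in R, and keep the raw file, date and dataset citations. Add GBIF if it has extra datasets, removing the overlap. New Zealand waters cross 180°, so query both sides and use an equal-area projection centred on the region. Get the whole script working on a small area first.

Remove duplicates, fossils, points on land and positions too uncertain for your grid, logging the losses at each step. Match names to WoRMS. Inspect piles of records at identical coordinates, which may be default locations, and keep records without depth as a separate layer.

Attach bottom depths from GEBCO or the NIWA regional grid. As a starting rule, call a sample seabed if it is within 20 m of the bottom or 5% of water depth, whichever is larger. Separate out surface observations, and check your labels against gear and taxa. Long vertical or oblique tows need their own category.

Exclude gross mismatches, such as depths over 500 m at positions inside the 500 m contour. Flag, keep and separately count other records below the seafloor. Bottom samples sit right at that cutoff, so deleting them can create false seabed gaps. In shelf-heavy data, about half the records with a depth may lie deeper than their pixel. That may not hold around New Zealand, so measure it on a random sample first.

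Next, collapse records into events by dataset, date, position and depth, so a trawl with 80 species counts once. Count these in cells about 50 km across, in bands of 0 to 200, 200 to 1,000, 1,000 to 3,000 and over 3,000 m. Distinguish unsampled cells from those too shallow for the band, and map the latest sampling year too. Finer cells suit particular seamounts or canyons.

Finally, rerun with the cell size and seabed tolerance halved and doubled, and with the flagged records counted as seabed. Gaps that persist are your defensible targets, which you can rank by size and steaming time. Show the shortlist to New Zealand survey and museum staff before committing ship time, because some blanks will be sampled places whose data were never published.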